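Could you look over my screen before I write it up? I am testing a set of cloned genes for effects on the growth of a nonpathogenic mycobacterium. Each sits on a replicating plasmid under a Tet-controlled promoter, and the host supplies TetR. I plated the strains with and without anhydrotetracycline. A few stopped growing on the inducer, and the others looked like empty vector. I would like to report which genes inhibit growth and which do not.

Your negatives need another test, because induction can leave repression partly intact, even with extra inducer or less TetR. Transform equal amounts of every plasmid, including empty vector, into cells with no TetR. Divide each construct's colonies per microgram by the vector's. Expect inhibitors near 0.001 or below, and do not trust a mere tenfold drop. Use 0.01 as a provisional cutoff, checked against independent repeats. Confirm that the same DNA transforms your uninduced TetR host normally. Report a gene as inhibitory whenever either assay is reproducibly positive.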